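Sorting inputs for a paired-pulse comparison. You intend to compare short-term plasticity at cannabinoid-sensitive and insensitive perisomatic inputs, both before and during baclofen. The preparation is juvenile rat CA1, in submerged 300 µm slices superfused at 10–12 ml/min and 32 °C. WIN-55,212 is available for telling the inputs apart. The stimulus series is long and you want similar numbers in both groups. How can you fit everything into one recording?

Most people would run the whole series and add WIN at the end, assuming it cannot be removed. That gives no way to balance the groups as you go, and a cell lost late stays unclassified.

Move the identification to the start. Record single IPSCs every 10 seconds for 5 minutes, then apply 1 µM WIN for just 2 minutes. In these conditions, expect sensitive inputs to shrink by about 40% and to regain their amplitude after around 5 minutes in ordinary ACSF, with no antagonist.

If the dip is hard to see, average its sweeps with the failures left in, and compare with equal spans of baseline. Do not extend or repeat the pulse, as recovery from that is not established. If vehicle produces similar dips, average more sweeps and set your threshold above them.

If suppression lingers, first try a longer wash. Discard cells that never recover, and put WIN last if this keeps happening. Once the amplitude holds steady at baseline, collect the control paired pulses and then repeat them in baclofen.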